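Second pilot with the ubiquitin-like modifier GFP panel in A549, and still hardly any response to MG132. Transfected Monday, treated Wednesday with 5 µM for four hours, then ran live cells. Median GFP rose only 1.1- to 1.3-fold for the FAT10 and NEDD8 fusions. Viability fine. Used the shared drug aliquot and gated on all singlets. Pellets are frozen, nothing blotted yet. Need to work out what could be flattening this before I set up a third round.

My best bet is that gating on all singlets is burying the response. A549 often transfect modestly, so my median may mostly reflect untransfected cells. I can check that and much of the rest before round three, in this order.

1. I'll reanalyze the existing files, setting a GFP gate on untransfected cells and comparing percent positive, mean and upper percentiles. The median of the positives alone could mislead as dim cells enter the gate. Next time I'll cotransfect mCherry and gate on that.

2. The shared MG132 may have lost activity. I'll blot the pellets for total or K48-linked ubiquitin, which reports inhibition regardless of transfection efficiency. If the high molecular weight smear hasn't increased, the drug or dose was inadequate. Either way, I'll make fresh 10 mM stock in DMSO and freeze single-use aliquots.

3. The fusions may be releasing stable GFP. This matters especially if NEDD8 sits in front with its terminal diglycine intact, since cellular proteases process it efficiently. On an anti-GFP blot I expect about 36 kDa for the NEDD8 fusion and 45 kDa for FAT10. Mostly 27 kDa product means checking the junction and making it uncleavable, or removing GFP's own start codon if translation is starting there.

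4. The NEDD8 fusion may be accumulating unseen. Uncleavable NEDD8 joined directly to GFP's N-terminus can be nearly dark in mammalian cells, probably through impaired folding or maturation. If that's my design and the 36 kDa band rises while gated fluorescence doesn't, I'll use blots or add a spacer of about eight residues and recheck fluorescence against band intensity in A549. This wouldn't explain FAT10.

5. Four hours may be too short against two days of accumulated protein. With a 12-hour half-life, even complete inhibition gives only about a 1.2-fold rise. FAT10 should turn over much faster, but overexpression could saturate its degradation, so I'll use less DNA and treat at 24 hours.

For round three, I'll run DMSO against 10 µM fresh MG132 for four and eight hours, with 100 nM bortezomib as an independent inhibitor. Ub-G76V-GFP will be my positive control and plain GFP the baseline, since proteasome inhibitors can boost CMV-driven expression. If the positive control responds and intact fusions stay flat, I'll do a cycloheximide chase, read by blot, to see whether they turn over appreciably in A549 at all.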